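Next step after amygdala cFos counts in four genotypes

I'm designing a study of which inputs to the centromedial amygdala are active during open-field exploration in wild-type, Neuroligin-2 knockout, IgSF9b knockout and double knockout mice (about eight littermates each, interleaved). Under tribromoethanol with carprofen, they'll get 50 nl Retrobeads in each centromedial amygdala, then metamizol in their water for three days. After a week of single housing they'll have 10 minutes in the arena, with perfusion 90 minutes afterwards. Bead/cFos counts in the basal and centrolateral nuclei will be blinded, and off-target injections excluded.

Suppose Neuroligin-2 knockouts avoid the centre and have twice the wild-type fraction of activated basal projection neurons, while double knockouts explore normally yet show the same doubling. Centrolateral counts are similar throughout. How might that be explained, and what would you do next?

Let's follow the beads. We inject them into the centromedial nucleus, where terminals take them up and carry them back to cell bodies. Spill could label neurons projecting next door, but beads spread little, the volume is small and we exclude misses. Many projecting cells stay unlabelled, but using the cFos-positive fraction of labelled cells largely cancels differences in uptake.

Could surgery create the pattern? It would have to double activation selectively in both groups lacking Neuroligin-2. Every genotype gets the same procedure and a week's recovery, with metamizol ending about four days before testing. A shared shift in anxiety is plausible, but such a selective effect is unlikely.

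Next, activity becomes cFos. We capture recruitment of the input cells, but lose what happens at their terminals and in their targets. Similar centrolateral counts give no sign of rescue there, although opposing cell types could balance out.

Our likeliest explanation is that basal overactivation persists and IgSF9b deletion compensates downstream, probably by strengthening inhibition in the centromedial nucleus. We would next measure centromedial cFos and inhibitory currents in all four genotypes, then knock down IgSF9b locally in Neuroligin-2 knockouts. Restored centre exploration despite high basal cFos would support that explanation.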